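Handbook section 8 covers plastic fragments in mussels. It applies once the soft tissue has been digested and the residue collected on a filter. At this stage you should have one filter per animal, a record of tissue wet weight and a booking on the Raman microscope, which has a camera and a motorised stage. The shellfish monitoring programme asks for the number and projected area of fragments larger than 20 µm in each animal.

1. Outline particles on a darkfield photograph of an uncrowded filter. Fast Raman maps with clustering leave weak spectra unassigned, especially at edges, and may retain only half the fragments and a third of their area.
2. Validate the outlines against hand-marked images, because thresholding also makes mistakes.
3. Identify each particle from one central 20 s spectrum, since stronger signals match libraries more reliably.
4. Report the confirmed plastics' count and optical area, which includes their rims.
5. Compare one mapped field with these results, because losses vary between laboratories.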